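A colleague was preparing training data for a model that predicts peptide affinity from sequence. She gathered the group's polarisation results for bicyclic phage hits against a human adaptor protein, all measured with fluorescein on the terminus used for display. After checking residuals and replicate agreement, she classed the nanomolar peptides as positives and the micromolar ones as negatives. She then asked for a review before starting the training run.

The curve checks are sound, but the negative class is not yet justified. The model is meant to predict how peptides bind, whereas every entry describes a peptide with dye at one position. Using the display terminus offers no guarantee, because fluorescein and its linker differ chemically from a protein fusion. A nanomolar binder can read as micromolar, and the model would then learn to avoid a good sequence. A held-out test set would share the error.

Before training, she should change those negatives to unresolved. She should have them made without dye and measure them by surface plasmon resonance, beginning with sole members of sequence families and including positives for comparison. Titrating versions labelled at the opposite end would also help, since a shift far beyond replicate scatter signals interference.

Only peptides that remain weak unlabelled should return to the negative class, and untested ones should be left out meanwhile. Too little is known about the frequency of this effect to assume an error rate or apply a blanket correction.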